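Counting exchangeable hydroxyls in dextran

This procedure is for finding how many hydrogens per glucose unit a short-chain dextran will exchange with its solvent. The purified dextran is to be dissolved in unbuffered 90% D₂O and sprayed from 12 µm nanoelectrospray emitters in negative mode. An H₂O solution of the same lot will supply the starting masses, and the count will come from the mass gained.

1. Read the change between solvents as a straightforward mass shift. That reading fails for many peptides and proteins, whose negative ions can fade or vanish when unbuffered D₂O is sprayed from wide emitters. The analyte here is dextran, which ionizes as it does from H₂O, so neither finer emitters nor a change of polarity is needed.

2. Pair peaks that have the same chain length, charge and adduct, so that deuterium is the only difference between them. Neighboring chains are 162 Da apart in H₂O, which helps you follow the series.

3. Multiply each pair's m/z difference by the number of charges to obtain the mass gained. Expect close to 3 Da per glucose unit, since each unit carries three hydroxyls on average.

4. Divide the gain by 1.006 Da per exchange and then by 0.90, because only nine sites in ten carry deuterium in this solvent.

5. Plot that count against chain length, which separates out the constant contribution of the chain ends. Report the slope as exchangeable hydroxyls per glucose unit.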